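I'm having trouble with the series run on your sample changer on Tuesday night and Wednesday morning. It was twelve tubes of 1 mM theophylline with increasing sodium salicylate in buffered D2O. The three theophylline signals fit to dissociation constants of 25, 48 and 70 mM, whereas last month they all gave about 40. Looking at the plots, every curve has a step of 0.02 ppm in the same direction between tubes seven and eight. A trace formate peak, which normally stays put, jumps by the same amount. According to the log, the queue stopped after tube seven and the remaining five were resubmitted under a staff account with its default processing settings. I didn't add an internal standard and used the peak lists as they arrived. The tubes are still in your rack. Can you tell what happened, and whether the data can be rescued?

This is almost certainly a referencing change, and the data should be fully recoverable without rerunning anything. The staff account's defaults probably set the chemical shift zero differently for tubes eight to twelve. A change in binding or sample composition would not move formate and all three theophylline signals equally. The same step distorts each curve differently, depending on how far that signal moves, which would explain your three different constants.

Formate gives you the internal reference you need:

- In every spectrum, subtract the formate shift from each theophylline shift. Do this for all twelve tubes, which is more accurate than taking a flat 0.02 ppm off the last five. Your existing peak lists will do if they include formate to at least three decimal places.

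- If formate is weak or poorly picked, reprocess all twelve raw FIDs with identical settings, using about 0.3 Hz line broadening and zero filling, and set formate to its value in tube one. Processing will not have altered the raw data.

- Refit the three signals separately. The step should vanish and the constants should converge, probably near last month's 40 mM. If they do, report a global fit with one shared Kd and mention the referencing correction.

To confirm the cause, compare the referencing parameters for tubes seven and eight, which means SR in TopSpin. A difference of 0.02 ppm is 8 Hz at 400 MHz or 12 Hz at 600 MHz. Check the recorded temperature and lock solvent while the files are open.

If a step survives correction, ask for tubes seven and eight to be rerun back to back under one account, and leave the set in the rack until you know. A step that disappears points to different run conditions, so rerun all twelve together. One that persists points to sample preparation, so check pH and concentrations.

For future series, add about 0.5 mM sodium formate deliberately, since it already behaves well in this system.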